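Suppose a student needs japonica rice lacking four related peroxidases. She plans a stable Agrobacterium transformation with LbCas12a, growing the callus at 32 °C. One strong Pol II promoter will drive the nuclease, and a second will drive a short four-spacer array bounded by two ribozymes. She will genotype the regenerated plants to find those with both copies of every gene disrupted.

**Does the strong promoter ensure success?**

No. An array with only terminal ribozymes can edit poorly despite having such a promoter to itself.

**What should she build first?**

She should flank each crRNA with hammerhead and HDV ribozymes within a dedicated Pol II cassette. This makes biallelic editing at four targets nearly complete.

**What settles her choice?**

Laboratories get differing results, so she should transform both layouts in parallel with identical spacers and score the share of lines biallelic everywhere. She adopts individually flanked guides if they are clearly ahead, and otherwise retains the array.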